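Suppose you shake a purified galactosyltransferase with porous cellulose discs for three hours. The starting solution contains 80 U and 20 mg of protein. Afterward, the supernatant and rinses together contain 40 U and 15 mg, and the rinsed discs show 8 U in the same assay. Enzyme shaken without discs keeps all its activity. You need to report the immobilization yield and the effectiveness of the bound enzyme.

**1. Did all 40 missing units bind?**

No. Binding alone would leave the specific activity of a pure enzyme solution unchanged, but here it falls from 4.0 to 2.7 U/mg. If that exceeds replicate error, enzyme was inactivated while still dissolved. Shaking with a carrier can cause this, and a control lacking discs cannot reveal it.

**2. What should you report?**

Base both figures on protein. Yield is bound protein divided by offered protein, or (20 − 15)/20 = 25%. Effectiveness is disc activity divided by the product of bound protein and starting specific activity, or 8/(5 × 4.0) = 40%. Activity alone would give an apparent yield of 50% and an apparent effectiveness of 20%.

**3. When can you trust this calculation?**

The enzyme must be nearly pure, and there must be no precipitate, which would count as bound. The protein assay needs a blank of buffer shaken with discs. Evidence on how often the error reaches twofold is thin, so compare specific activities for each new system.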